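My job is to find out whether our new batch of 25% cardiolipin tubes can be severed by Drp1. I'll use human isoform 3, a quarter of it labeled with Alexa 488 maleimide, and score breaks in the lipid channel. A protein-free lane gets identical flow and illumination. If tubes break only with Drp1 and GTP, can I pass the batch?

Shear or light damage would show in the protein-free lane too, so neither would explain that result.

I notice that I'm blending modified and unmodified protein, where the healthy portion can cover for a disabled one. Alexa labeling can destroy Drp1's lipid-stimulated activity. Findings vary by lab, and anyone interpreting the green signal should check the probe alone for binding and GTPase stimulation.

But that concealment only misleads when the mixture's success is credited to the probe. My claim concerns the membrane. Even if every labeled molecule is dead and the others make all the cuts, the tubes have been severed by Drp1. I'll run the mixture as planned and, given that result, pass the batch.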